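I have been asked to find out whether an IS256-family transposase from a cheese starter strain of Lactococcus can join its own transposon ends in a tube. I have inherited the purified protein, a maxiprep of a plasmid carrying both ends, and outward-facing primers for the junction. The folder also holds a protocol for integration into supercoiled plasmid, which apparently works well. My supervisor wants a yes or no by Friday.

Borrowing that protocol is tempting, but it concerns a different step. A copy-out/paste-in enzyme can favor supercoiled targets for integration yet make detectable Figure-eight junctions only on linear donor. My maxiprep is mostly supercoiled, so using it alone could produce a false no.

I will cut it once in the backbone, sparing both ends and their flanks, before adding protein. That becomes my main reaction, with equal uncut donor alongside. The evidence for this preference comes from a single enzyme, so the pair will show me whether ours shares it.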